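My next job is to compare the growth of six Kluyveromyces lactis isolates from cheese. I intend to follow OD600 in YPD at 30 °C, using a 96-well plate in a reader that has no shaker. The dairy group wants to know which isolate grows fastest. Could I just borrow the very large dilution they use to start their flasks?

I shouldn't borrow it. In still wells of YPD, thinly seeded Saccharomyces cerevisiae makes separate microcolonies and inconsistent replicate curves, even when founder counts barely vary. Denser seeding gives a lawn and reproducible curves. K. lactis may need different numbers, so the S. cerevisiae recipe is my starting point: log-phase cells at a spectrophotometer OD600 of about 0.01, with 200 µL per well. I'll set up half, one and two times that density in quadruplicate, look at the well floors a day later, and adopt the lowest that produces a lawn and matching curves.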